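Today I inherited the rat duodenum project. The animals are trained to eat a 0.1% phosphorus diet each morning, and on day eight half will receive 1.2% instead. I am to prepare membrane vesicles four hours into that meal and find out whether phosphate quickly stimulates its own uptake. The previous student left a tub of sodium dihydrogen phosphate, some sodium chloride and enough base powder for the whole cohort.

Most people would stir in the phosphate and give controls the chloride. That balances sodium but leaves one meal more acidic. I will start with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram, adjust both diets until identical water slurries read pH 7.2, and balance their cations. The reported stimulation with acidic food has not been reproduced with matched food, though evidence is sparse and other labs' findings are mixed. I will check by including an acidic group, and credit phosphate only if uptake rises with both high-phosphate meals.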